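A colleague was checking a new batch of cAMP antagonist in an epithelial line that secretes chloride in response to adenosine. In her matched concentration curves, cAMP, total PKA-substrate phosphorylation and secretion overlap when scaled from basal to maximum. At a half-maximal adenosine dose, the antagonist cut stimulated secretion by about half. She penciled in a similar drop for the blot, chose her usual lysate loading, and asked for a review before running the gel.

Her estimate is reasonable, and she should run the gel as planned.

Predicting phosphorylation from function goes wrong when the function has more reserve than the blot. A response driven by one small, saturated PKA pool can remain maximal while a cAMP antagonist removes part of the total phosphorylation. The usual warning is a functional curve that reaches its plateau well before the biochemical curves do.

Here the three curves overlap, and she is working halfway up them. Secretion rises in step with phosphorylation and shows no extra reserve that could conceal a loss. It is therefore a sensible guide to the bands, and the ordinary procedure is enough.

1. She should prepare basal and adenosine-treated samples, each with vehicle or antagonist. Keeping the dose and timing used for secretion makes the two measurements comparable.

2. She should load her usual amount of protein and use an exposure within the linear range, so that a halved increase is recorded faithfully.

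3. She should sum the substrate signal over the same region of each lane and normalize it to total protein.

4. She should calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal with vehicle). Her expectation is roughly 0.5. That applies to the stimulated increase, so the entire lane, which includes basal signal, may dim by less than half.

5. She should repeat this in independent cultures and report the estimate with its uncertainty beside the secretion result. The batch can then be judged against the lab's normal acceptance range.

The blot itself will check her prediction, which is only approximate. Nothing in these data calls for cyclase inhibition or a search for locally saturated signaling sites before she finishes a routine batch check.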